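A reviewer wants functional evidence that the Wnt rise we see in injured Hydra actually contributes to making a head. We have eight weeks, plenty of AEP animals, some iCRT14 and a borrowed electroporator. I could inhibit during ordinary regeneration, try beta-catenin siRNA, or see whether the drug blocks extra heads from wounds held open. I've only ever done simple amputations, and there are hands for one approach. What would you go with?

I'd use iCRT14 during ordinary head regeneration. It answers the reviewer's question with surgery you already know and leaves time for repeats.

1. Spend two weeks on a pilot with 2.5, 5 and 10 µM against matched DMSO, at 0.1% or less. The usual working dose is 5 µM. Include intact animals, and choose the lowest effective dose that leaves them healthy.
2. Use budless polyps starved for 24 hours. Pretreat for two hours, cut at the level where you measured the Wnt rise, and keep them at 18 °C in the dark, changing the solution daily.
3. Over the next three weeks, run three independent experiments with 25 to 30 animals per group. Compare DMSO, continuous drug, drug for the first 24 hours, and drug from 24 to 48 hours. The windows test whether the early rise matters more than later signalling.
4. Score blind each day for five days, recording the fraction with tentacles and tentacle number, then test feeding. Daily scoring matters because a short treatment may only delay the head.
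5. Collect regenerating tips at about 3 and 12 hours for Axin and Tcf qPCR to check that the drug hit the pathway. The early Wnt3 and Sp5 rises may survive, because injury can drive them independently of TCF.

The likeliest objection is toxicity, so wash the drug out of some blocked animals and show that they can regenerate, recutting if necessary. Don't rely on foot regeneration as an unaffected control, since iCRT14 can impair that too. Word the conclusion as a requirement for beta-catenin/TCF signalling, because the drug acts downstream of the ligand.

Beta-catenin siRNA is better if the reviewer explicitly demands genetic evidence, and is my fallback if the pilot finds no tolerable dose, but knockdown is patchy and setup could take most of your time. Skip held-open wounds in AEP, which regenerates normally but makes few or no ectopic heads at punctures, probably leaving you nothing to block. If your claim is that injury induces ectopic heads, get Basel or 105 and pilot the yield first.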